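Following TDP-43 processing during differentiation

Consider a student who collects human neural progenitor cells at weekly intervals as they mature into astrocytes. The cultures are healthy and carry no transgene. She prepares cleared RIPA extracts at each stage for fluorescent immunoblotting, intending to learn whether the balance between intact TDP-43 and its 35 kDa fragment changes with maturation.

Two bands arise when a small share of the 43 kDa protein is cleaved and an antibody recognises both parent and product. In healthy cultures the product is so sparse that its visibility depends heavily on the reagent. Immunogen maps are a poor guide: Proteintech 10782-2-AP was raised against an overlapping region, yet may reveal only the parent. A changing fragment can thus appear absent throughout.

The preferred starting reagent is Abcam ab57105. Resolve extracts on a 4–12% gel, wet-transfer to PVDF, and apply it at 1:1,000 overnight at 4°C. Detect with near-infrared anti-mouse antibody, recording both light and heavy exposures so that each band can be measured below saturation. Subtract nearby background, express the product against both parent and loading control, and compare with the progenitor stage. Insoluble protein is not represented.

This ranking of antibodies is provisional, as laboratories have not had uniform results. For a new material such as astrocytes, run the two in parallel, confirm that the reference band comfortably exceeds background, and establish its identity by knockdown where possible.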